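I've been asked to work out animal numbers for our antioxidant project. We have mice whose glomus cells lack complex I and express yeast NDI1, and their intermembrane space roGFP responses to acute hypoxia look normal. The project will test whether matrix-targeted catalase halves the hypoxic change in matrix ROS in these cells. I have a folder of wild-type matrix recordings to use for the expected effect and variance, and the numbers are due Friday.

First I need to know what change we would be halving. The folder describes a fall, but I should expect a rise in the rescued cells. NDI1 faces the matrix, and when hypoxia backs up reduced ubiquinone, it probably leaks enough electrons there to outweigh the normal decrease. Peroxide diffusing outward could explain our reassuring intermembrane space traces. Borrowing wild-type values could therefore give me the wrong sign as well as the wrong size.

I'll request a matrix roGFP pilot with no coexpressed GFP, recording through baseline, hypoxia and recovery, then checking with 0.1 mM peroxide. For each cell I need background-subtracted R = F400/F484 and ΔR = R(hypoxia) − R(baseline). The normal reference must lack NDI1, since it reverses the response even alongside intact complex I.

Evidence for the reversal is limited, so the pilot must confirm it. I'll then set δ to half the rescued mean ΔR and s to the standard deviation of mouse averages. Roughly 16s²/δ² mice per group gives 80% power at a two-sided 5% level. Friday's numbers will be provisional.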